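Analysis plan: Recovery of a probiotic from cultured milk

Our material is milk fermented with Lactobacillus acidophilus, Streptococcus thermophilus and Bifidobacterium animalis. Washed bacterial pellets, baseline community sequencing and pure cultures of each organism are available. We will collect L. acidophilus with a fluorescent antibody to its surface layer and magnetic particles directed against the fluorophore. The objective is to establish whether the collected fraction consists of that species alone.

Preparation. Direct capture could retain streptococci or bifidobacteria adhering to correctly labelled lactobacilli, and further rinsing is unlikely to dislodge them. The primary preparation will therefore include proteolysis. Following antibody and particle binding, each sample will be washed free of serum, a trypsin inhibitor, and divided. One portion will receive 0.25% trypsin-EDTA at 37 °C for 15 minutes, and the other will receive buffer. Both will then undergo column capture, three washes and elution.

Measurements. Cytometry gates will be fixed on the pure cultures. Recovery will be calculated as positive events eluted divided by positive events loaded, using absolute counts. Flow-throughs will be examined for escaped target, and microscopy will verify surface fluorescence. Since an aggregate of two species scores as one positive event, any claim of purity will also require plating and sequencing.

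Decision rule. Digestion is expected to preserve labelling and retention, but support for this is narrow and may not extend to our antibody. We will adopt it if non-fluorescent events and foreign sequences decline while recovery is maintained. Reduced recovery will prompt a shorter exposure.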